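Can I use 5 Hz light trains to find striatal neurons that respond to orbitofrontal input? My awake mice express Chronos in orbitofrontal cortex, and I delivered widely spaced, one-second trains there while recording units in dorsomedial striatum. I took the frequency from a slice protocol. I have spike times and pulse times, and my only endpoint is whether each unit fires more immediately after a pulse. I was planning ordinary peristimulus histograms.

Align spikes to light onset and compare counts in equal windows before and after pulses, treating each train as a trial. Exclude light artifacts and correct for testing multiple units. Your histograms are appropriate.

Borrowing slice settings becomes risky when you expect lasting plasticity. In this pathway in awake mice, even prolonged 5 Hz stimulation may leave later responses unchanged. Plasticity results vary across labs, so you would need to verify that use against test-pulse-only controls. You are measuring only immediate firing, which requires no lasting change, so go ahead.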